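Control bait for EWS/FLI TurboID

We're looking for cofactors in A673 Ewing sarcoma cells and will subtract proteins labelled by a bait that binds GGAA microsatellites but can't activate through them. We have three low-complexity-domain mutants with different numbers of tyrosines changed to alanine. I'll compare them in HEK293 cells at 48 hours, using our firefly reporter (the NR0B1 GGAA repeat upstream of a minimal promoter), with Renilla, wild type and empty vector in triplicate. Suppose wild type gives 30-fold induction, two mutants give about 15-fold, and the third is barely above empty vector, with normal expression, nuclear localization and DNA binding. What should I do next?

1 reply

Your third mutant is the natural candidate, but consider what the subtraction demands of it. Anything it labels gets discounted, so it needs to be inactive at chromosomal GGAA repeats in A673. If it still recruits activating machinery there, you will remove the very cofactors you want.

The usual explanations for a falsely dead mutant are covered, since expression, nuclear localization and binding are normal. Assay sensitivity isn't much of a worry either, because 30-fold induction leaves plenty of room to see partial activity. The two mutants at 15-fold demonstrate that, and they are clearly too active to serve as controls.

What remains is whether the result transfers. You measured one repeat beside a minimal promoter, on a transient plasmid, in a non-Ewing cell. Native microsatellites act as enhancers in chromatin, with different repeat lengths and a different supply of partners. Tyrosine substitutions weaken many small, cooperative interactions, so a domain that fails on the plasmid could still assemble enough machinery at those sites. A673 also contains endogenous EWS/FLI, which could occupy the same repeats and bring cofactors within labelling range of even a truly inactive bait. That protein would also mask the mutant's behaviour if you simply expressed it and measured target genes.

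I would take the third mutant into a small knockdown and rescue experiment in A673 before paying for proteomics. Deplete endogenous EWS/FLI through its 3′ UTR, add back the actual wild-type or mutant TurboID fusion at comparable, near-endogenous levels, and include empty vector. Then measure NR0B1 and a few other microsatellite-driven transcripts, such as NKX2-2 and CCND1, by RT-qPCR. If wild type restores them and the mutant stays with empty vector, use it and do the labelling in that same depleted background. If it restores them appreciably, it is unsuitable for subtraction. It may well pass, but I consider residual activity a substantial risk, and the reporter alone cannot tell you which way it will go.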